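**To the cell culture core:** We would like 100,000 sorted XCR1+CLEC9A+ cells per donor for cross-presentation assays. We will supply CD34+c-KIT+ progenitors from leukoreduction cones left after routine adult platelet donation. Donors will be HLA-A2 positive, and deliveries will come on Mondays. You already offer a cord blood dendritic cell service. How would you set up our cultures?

**Reply:** We wouldn't assume that our existing service transfers, because its performance belongs to a particular starting material. Progenitors obtained another way can look alike on the sorter and still demand different surroundings.

Platelet donors receive no stem cell mobilization. Their progenitors can fail at our cytokine expansion stage and then grow poorly on OP9/OP9-hDLL1, so a quote based on cord blood could badly overpromise.

We propose plating them on arrival, 1,000 per round-bottom well, over feeders laid down the previous day: 2,250 human bone marrow mesenchymal stromal cells given 16 Gy and 750 OP9-hDLL1 given 30 Gy. The human stroma probably provides growth support. With our FLT3L-based cytokine mix, about 100-fold total expansion is plausible, roughly ten times the OP9-based yield and richer in cDC1-like cells.

Since laboratories have had mixed outcomes, please send a pilot sample for comparing the two feeder mixes. We'll count XCR1+CLEC9A+ cells specifically, as they are only a subset. Dividing 100,000 by the product of that yield per progenitor and our sorting recovery will tell you how many progenitors to supply.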